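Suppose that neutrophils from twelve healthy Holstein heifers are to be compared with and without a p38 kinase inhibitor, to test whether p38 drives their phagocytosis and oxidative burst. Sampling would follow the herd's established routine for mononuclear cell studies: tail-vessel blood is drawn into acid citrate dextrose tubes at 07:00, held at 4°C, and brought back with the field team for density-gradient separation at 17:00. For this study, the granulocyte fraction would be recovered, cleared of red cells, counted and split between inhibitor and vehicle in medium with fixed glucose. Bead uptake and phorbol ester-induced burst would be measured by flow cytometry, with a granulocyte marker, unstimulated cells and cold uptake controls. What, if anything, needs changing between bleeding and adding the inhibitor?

If p38 really drives these responses, the inhibitor-treated cells should take up fewer beads and burst less than their vehicle partners. So could we get that result even if p38 mattered little in a fresh neutrophil?

Citrate binds the calcium and magnesium that uptake needs, but it washes out, and the glucose from the tubes is superseded by your fixed medium. The gradient and red-cell removal can disturb the cells, though some separation is unavoidable and these steps are brief. Differences between heifers are handled by splitting each sample, and the cold control accounts for beads merely stuck to the surface.

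That leaves ten hours at 4°C, a routine established for mononuclear cells. Neutrophils are much less tolerant. They age quickly outside the animal, and chilling followed by rewarming can mobilise granules, change surface receptors and prime the oxidase. Since p38 is a stress-activated kinase involved in priming, the inhibitor could simply remove a contribution that storage created. Alternatively, the cells could respond so weakly that a real effect disappears.

Doesn't the pairing take care of that? Both halves have the same history, but if that history changes their dependence on p38, it changes the very difference you're measuring, potentially in all twelve animals. Unstimulated cells won't settle it either, because primed cells can look quiet until challenged. Nor will the granulocyte marker or a normal count show that they function normally. I can't say how large the distortion would be, but nothing here distinguishes it from the result you hope for.

So I'd change the holding step. Keep the citrate tubes, carry the blood at about 20°C, and start separation within roughly two hours of each bleed, using a separate courier or a later bleed. Then go straight on to the inhibitor and assays as planned.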